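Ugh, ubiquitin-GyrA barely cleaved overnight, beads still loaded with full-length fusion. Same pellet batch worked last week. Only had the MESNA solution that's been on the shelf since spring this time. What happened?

Your MESNA has most likely oxidised. Over months in solution, air converts it to the disulfide, which cannot cleave the fusion. Since the same pellets worked last week and the protein is still intact on the beads, you can probably rescue this prep.

1. Make fresh cleavage buffer with 200 mM MESNA from powder (33 mg/mL) in 50 mM HEPES, 100 mM NaCl and 1 mM EDTA. Adjust to pH 7.0 to 7.5 after everything has dissolved, since low pH slows cleavage and high pH hydrolyses the thioester.

2. Drain the beads and quickly flush through three bed volumes, saving what comes off. Cap the column with the beads just covered and leave it overnight at room temperature.

3. Run the eluate alongside bead samples from before and after incubation, using loading buffer without DTT or mercaptoethanol, as these can cause cleavage in the tube. With the usual GyrA-CBD tag, the fusion at about 36 kDa should give way to a 28 kDa band, with 8.6 kDa ubiquitin in the eluate.

4. If plenty of fusion remains, collect the eluate and repeat with fresh buffer for another day. Check the product by mass spectrometry, where the thioester is 124 Da heavier than the free acid, then store it at about pH 6 at −80 °C.

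For a quick confirmation, compare equally diluted old and fresh MESNA with Ellman's reagent, aiming for a nominal 50 µM in the cuvette. Much less yellow from the old stock settles it.

If fresh MESNA also fails, check the pH of the liquid coming off the column, then try a few beads overnight in 50 mM DTT at pH 8.5. Cleavage with DTT points to your MESNA powder or buffer, while none suggests an inactive intein, in which case thaw another pellet. Keep DTT away from the main batch, as it won't give you a stable thioester.

In future, weigh out MESNA on the day or freeze single-use aliquots.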